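After six days in an inhibitor of the enzyme MTAP, some prostate cancer lines are growing as though low doses were harmless, while a known sensitive line has already responded. By day twelve, with the enzyme's substrate supplied, they too are highly sensitive. They possibly hold out at first by making extra enzyme.

The general point is that a test timed for a quick responder cannot separate lateness from resistance.

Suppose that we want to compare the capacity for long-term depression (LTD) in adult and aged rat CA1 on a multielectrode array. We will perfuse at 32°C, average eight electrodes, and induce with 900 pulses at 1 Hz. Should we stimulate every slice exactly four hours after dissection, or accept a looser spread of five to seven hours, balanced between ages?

The exact schedule looks more rigorous, but it still judges two groups at one early moment, and equal waiting does not ensure equal readiness. Adult slices correspond to the quick line and aged slices to the prostate lines, so we risk overstating what age takes away. One difference matters: the drug assay is lengthened after treatment begins, whereas the slices need their extra time before it.

With conventional recordings at 25–28°C, 1 Hz LTD emerges over hours after slicing, and aged tissue trails. A deficit of half or more at four hours becomes small by six. Choose the second schedule, holding slices at 28–30°C until needed. Because a warmer array may shift the timing, first run separate slices of each age from three hours to beyond seven. Keep the 5–7 hour window only if LTD has levelled off there in both.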